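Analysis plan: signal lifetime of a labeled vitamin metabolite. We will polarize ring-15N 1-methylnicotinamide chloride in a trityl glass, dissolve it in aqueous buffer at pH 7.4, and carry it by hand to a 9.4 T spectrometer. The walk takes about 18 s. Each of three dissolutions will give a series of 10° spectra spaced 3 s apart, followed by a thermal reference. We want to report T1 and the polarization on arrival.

The choice of solvent depends on whether the labeled nitrogen can exchange protons. In nicotinamide itself it can, and this is the suspected reason its polarization vanishes at low field in neutral solution. That compound needs ordinary water at pH 12–13, far above its pKa, and then requires no protective additive or carrier magnet. D2O fails to save it at neutral pH and makes matters worse in base.

Our ring nitrogen carries a methyl group, so it has no site for that exchange, and this compound survives neutral transfer. We will therefore use the pH 7.4 buffer as planned.

We will fit each series of integrals to an exponential to obtain T1obs, then calculate 1/T1 = 1/T1obs + ln(cos 10°)/(3 s). Arrival polarization will be the thermal polarization multiplied by the ratio of the first integral to the reference integral, corrected for gain, scan count and flip angle.

Experience with these compounds varies between laboratories, so we will confirm on the first dissolution that a strong signal arrives.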